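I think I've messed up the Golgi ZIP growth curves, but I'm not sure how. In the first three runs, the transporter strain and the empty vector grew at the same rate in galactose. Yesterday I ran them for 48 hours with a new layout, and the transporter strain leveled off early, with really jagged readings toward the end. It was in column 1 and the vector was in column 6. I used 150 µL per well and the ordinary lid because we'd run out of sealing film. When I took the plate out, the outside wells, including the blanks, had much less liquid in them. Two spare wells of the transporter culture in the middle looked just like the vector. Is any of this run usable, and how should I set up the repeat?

This looks like evaporation. Column 1 dried down, concentrating the medium and distorting the readings, while column 6 was better protected. Your two central transporter wells matched the vector, just as in the first three runs, so there's no evidence here of a growth defect.

Keep the interior wells as supporting data. Early exponential rates may also be usable if the blanks were still flat, but I'd exclude all the edge wells from the strain comparison and note why.

For the repeat:

- Use only the inner 60 wells, and fill the perimeter with 200 µL of sterile water or medium.
- Alternate or randomize the strains, with at least three independent transformants each and interior blanks.
- Use 200 µL per well, starting at an OD600 of about 0.05 to 0.1 from matched precultures.
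- Use optically clear, gas-permeable film if it arrives. Otherwise, tape the lid's edge with micropore tape.
- Stop once both strains plateau, and check the volumes afterward.

If your reader allows it, keep the lid a degree or two warmer than the plate, since condensation also makes curves jagged. Should the strains match again, believe it. A ZIP phenotype may only appear when you limit or add its metal.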